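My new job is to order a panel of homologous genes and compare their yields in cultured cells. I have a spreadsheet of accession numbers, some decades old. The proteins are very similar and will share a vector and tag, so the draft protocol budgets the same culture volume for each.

I cannot assume equal yields until I trust those records. I remember that RefSeq's rhesus lymphocryptovirus gH looks complete but expresses badly, because a presumed assembly slip near residue 614 drops a cysteine while staying in frame. Sequencing my plasmids would never catch that.

For each accession, I will find a separately sequenced genome, excluding the record's parent submission, or sequence source DNA. I will read the alignment position by position alongside homologues and order whichever version reads and conservation support. Most will probably be fine, but I will still measure yields.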